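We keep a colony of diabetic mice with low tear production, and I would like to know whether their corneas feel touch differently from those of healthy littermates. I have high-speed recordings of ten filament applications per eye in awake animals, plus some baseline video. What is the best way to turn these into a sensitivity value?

Blinks during a press and blinks just after it can change in opposite directions. Adding them together can therefore make a less responsive cornea seem hypersensitive. This rests on limited evidence from tear-deficient rats, so check whether it applies to your mice.

Working blind to group, note when the filament meets and leaves the eye. Closures beginning in that span are pressure responses, including any that dislodge it. New closures shortly afterward are release responses. Start with a provisional half-second window, and shorten it if baseline blinks would often fall inside.

For each eye, report the percentage of valid applications with a pressure response, which is your sensitivity value. Alongside it, give the percentage with only a release response and the sum of the two. Check these against equal lengths of baseline video, and confirm that healthy mice respond about half the time.

If diabetic mice score lower on pressure but higher overall, conclude that pressure responses are reduced and release blinking is increased. The latter does not establish pain.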